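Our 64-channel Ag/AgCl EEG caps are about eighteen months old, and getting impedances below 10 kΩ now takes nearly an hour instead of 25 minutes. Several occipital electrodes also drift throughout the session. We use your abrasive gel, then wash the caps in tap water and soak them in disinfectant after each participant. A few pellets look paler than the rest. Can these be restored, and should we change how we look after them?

The likeliest cause is a film of dried gel and limescale, which is usually removable. The pale pellets may also have lost silver chloride through soaking, which causes drift. Less often, moisture has corroded the lead joints.

Soften the deposits in warm water with mild detergent, clean each cup with a soft toothbrush, and rinse in distilled water. Then put the electrodes in 0.9% saline in a plastic bowl, keeping the connectors dry. Let them settle for ten minutes and record, ideally alongside a new electrode. Persistent drift suggests a damaged surface, while jumps when you flex a lead suggest a bad joint. If everything passes, try fresh gel and check whether the caps have stretched at the back.

Solid sintered pellets can often be restored by lightly polishing with very fine abrasive paper. Coated electrodes need rechloriding instead, so check which you have first. Replace any that are cracked, have faulty leads or still drift.

From now on, wash the caps before the gel dries, and use a timer to limit disinfection to the labelled contact time. Choose a disinfectant approved for the caps, avoiding bleach. Finish with a distilled water rinse and air dry with the connectors uppermost. Repeating the saline test monthly will catch failing electrodes before they cost you a session.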